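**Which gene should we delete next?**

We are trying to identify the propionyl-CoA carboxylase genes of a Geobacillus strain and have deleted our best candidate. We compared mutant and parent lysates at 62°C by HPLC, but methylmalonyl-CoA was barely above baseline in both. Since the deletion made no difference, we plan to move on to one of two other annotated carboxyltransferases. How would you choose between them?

**Best answer**

Hold off on another deletion until you have compared both strains for conversion of [¹³C]bicarbonate into free methylmalonate. Lysate at 62°C may hydrolyze methylmalonyl-CoA nearly as fast as it is made. An active parent and an inactive mutant would then give similar traces, so you may already have the right gene.

Rerun your reactions at matched protein concentrations with 40 mM NaH¹³CO₃, including no-ATP and no-propionyl-CoA blanks. Quench at 0, 5 and 10 minutes without hot acid, and take the samples to dryness under nitrogen. Silylate with a 1:1 mixture of MTBSTFA and anhydrous acetonitrile at 70°C for 30 minutes. On GC-MS, use standards to tell methylmalonate from succinate, then remove the natural isotope signal from m/z 290. An unlabeled standard will put this near a quarter of m/z 289.

If label accumulates only in the parent's complete reaction, your candidate is implicated, and complementation comes next. If both strains make it, another enzyme contributes. Don't interpret modest differences without calibrating recovery and counting residual thioester and downstream products. If neither makes it, spike methylmalonyl-CoA into hot lysate and follow its fate before judging any gene.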